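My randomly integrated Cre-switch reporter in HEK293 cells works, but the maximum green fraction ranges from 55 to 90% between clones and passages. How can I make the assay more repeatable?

The likeliest cause is silencing of the randomly integrated reporter, which varies by site and worsens with passage. Pick two or three of your best clones, bank plenty of early vials, maintain selection and use each thaw for ten passages at most. If there's a colour before switching, sort on it, since cells with neither colour reveal silencing directly.

Uneven Cre delivery is the other candidate. Compare early and late passages using saturating Cre with a fluorescent marker, and read by flow at 72 hours. If strongly marked cells stay non-green, blame the reporter. If nearly all switch, standardise density and dose, and gate on that marker.

Normalise every run to a saturating Cre control. Should the ceiling still drift, remake the line as a single copy at AAVS1 with a CAG promoter.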